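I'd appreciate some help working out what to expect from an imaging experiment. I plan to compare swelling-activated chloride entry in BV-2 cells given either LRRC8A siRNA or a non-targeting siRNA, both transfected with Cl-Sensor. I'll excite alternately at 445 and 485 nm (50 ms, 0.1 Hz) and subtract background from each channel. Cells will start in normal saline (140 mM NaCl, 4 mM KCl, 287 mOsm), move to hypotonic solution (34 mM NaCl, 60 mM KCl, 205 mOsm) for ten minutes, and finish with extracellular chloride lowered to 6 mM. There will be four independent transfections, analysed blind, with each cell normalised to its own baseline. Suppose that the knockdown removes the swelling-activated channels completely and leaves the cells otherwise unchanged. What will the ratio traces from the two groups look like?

A control cell swells within minutes of the solution change, diluting its chloride and opening LRRC8 channels. Meanwhile, 60 mM potassium depolarises it to roughly −20 mV. With about 100 mM chloride outside, internal chloride is drawn towards roughly 45 to 60 mM, probably above its diluted level. Potassium chloride entry sustains swelling, so the channels should still be open when external chloride falls and the gradient reverses.

High potassium could also move the ratio independently, through cotransport or a pH change sensed by YFP. However, both groups experience it equally, and to erase their difference it would have to rival flux through a large activated anion conductance, which is unlikely. A knockdown cell swells and depolarises too, but has only slower routes for chloride. Dilution of the sensor itself cancels in the ratio.

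Plotted as F445/F485, which rises with chloride, both traces should start at 1. Controls may dip briefly, then should climb over several minutes and fall markedly in 6 mM chloride, probably below baseline. Knockdown cells should stay nearly flat, with perhaps a small dilution dip and slow drift, lacking both the pronounced rise and the rapid fall.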